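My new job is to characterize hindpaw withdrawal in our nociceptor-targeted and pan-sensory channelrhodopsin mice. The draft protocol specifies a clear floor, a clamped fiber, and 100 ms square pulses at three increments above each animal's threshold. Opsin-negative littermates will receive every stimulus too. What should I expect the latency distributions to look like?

Most people would ask about heating, but the littermates will reveal any response to that.

I'm more struck that every stimulus has a vertical leading edge. Driving a varied set of cells simultaneously may mask the ways in which they modify one another's effects. Here, touch fibers in the pan-sensory line might dampen nociceptive signals if recruited gradually, though nobody has established that. So I expect fast and slow clusters in both lines, differing mostly in their proportions, and I would be tempted to report too small a difference.

How the light rises needs testing as well as how bright it gets. I'll counterbalance the pulses with at least seven linear 15 s ramps per mouse, two minutes or more apart, with one peak setting piloted to give withdrawal at about 1–2 s in the faster line. There I expect tight timing from the nociceptor mice, and a mixture of early and late responses within individual pan-sensory mice. To capture that, I'll compare each animal's coefficient of variation alongside its median.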